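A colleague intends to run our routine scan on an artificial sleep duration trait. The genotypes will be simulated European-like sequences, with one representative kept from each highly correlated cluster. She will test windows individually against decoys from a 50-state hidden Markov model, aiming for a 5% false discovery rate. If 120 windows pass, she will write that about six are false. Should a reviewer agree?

Windows reach her list by beating their decoys, or knockoffs. In this simulated setting, her generator admits more false windows than promised, for both rare and common variants, so six is too low. Five knockoff sets made by sequentially regressing variants on neighbours keep the promise.

She should scan a few hundred traits with known, detectable causes in a typical 200 kb of her data. For each variant class, she averages the share of picks lacking a causal variant, scoring empty lists zero. If either clearly tops 5%, she should quote that rate, or change to sequential knockoffs and measure again.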